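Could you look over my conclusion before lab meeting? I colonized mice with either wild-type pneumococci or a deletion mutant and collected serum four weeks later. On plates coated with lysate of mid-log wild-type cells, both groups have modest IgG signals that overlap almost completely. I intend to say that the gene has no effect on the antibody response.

Retest those sera against biofilm lysate first. Carried pneumococci grow in biofilms, and the antibodies they induce tend to bind broth lysate more weakly, which can conceal a group difference. Confirm by crystal violet staining that your wild type forms good biofilms, or you will gain little. Harvest its adherent layer from a 24-hour static dish, lyse it exactly as you do mid-log cells, and coat each preparation at 2 µg/mL. Run both groups and naive sera on both. The evidence is thin, so let your own paired readings decide.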